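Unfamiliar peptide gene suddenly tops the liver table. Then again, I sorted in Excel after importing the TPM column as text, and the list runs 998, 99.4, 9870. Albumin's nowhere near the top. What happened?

Excel sorted my TPM column as text, comparing character by character from the left. In descending order, that puts 998 above 99.4 and both above 9870. The peptide gene is on top because its value starts with high digits, and albumin is buried because its value starts with lower ones, however large it is.

I'll reimport the original file through Data, From Text/CSV, Transform Data, setting TPM to Decimal Number and the gene columns to Text, which also stops symbols such as MARCH1 becoming dates. The locale needs to be one that uses a decimal point. For a quick repair in place, I can set the column to General, select it and run Text to Columns, then Finish. Changing the cell format alone won't convert the stored text.

Then I'll select the whole table and sort Largest to Smallest. If Excel still offers Z to A, it is still seeing text. COUNT on the TPM column should equal the number of genes, and SUM should be about a million for an unfiltered table. If I might have sorted only that column earlier, reimporting is the safe route, because the values could have become detached from their gene names.

Albumin should return to the top or close to it, alongside apolipoproteins, other plasma protein genes and mitochondrial transcripts. Only if it stays low do I need to check the gene ID mapping and sample identity. If the 998 belongs to the peptide gene, that is respectable expression, but I'll judge it on its corrected rank and redo any shortlist I took from the bad sort.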